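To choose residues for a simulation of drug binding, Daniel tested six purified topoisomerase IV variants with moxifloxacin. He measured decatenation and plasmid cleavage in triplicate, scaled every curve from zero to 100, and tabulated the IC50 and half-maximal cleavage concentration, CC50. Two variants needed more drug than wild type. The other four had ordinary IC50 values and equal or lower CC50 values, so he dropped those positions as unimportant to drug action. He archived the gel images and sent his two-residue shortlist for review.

The shortlist may omit the most important positions. Scaling every curve to 100 removed the information about how much DNA each enzyme breaks. A variant whose cleavage has nearly vanished can still have a low CC50, since that number marks half of its own small maximum. The ordinary IC50 values do not help, because moxifloxacin can block decatenation while trapping few complexes.

Daniel should reassess all six variants before simulating anything.

1. Confirm that enzyme and DNA concentrations matched those for wild type, that drug-free activity was comparable, and that each titration reached saturation. A weak preparation can imitate resistance.
2. Requantify the archived gels, expressing linear plasmid as a percentage of input DNA, with no rescaling. This is the correction that matters most.
3. Fit cleavage = baseline + A × c^h / (CC50^h + c^h), where c is drug concentration, h is the Hill slope and A is net maximal cleavage. Give each enzyme its own drug-free baseline, since background cleavage can be a tenth of the DNA or more.
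4. Calculate A(variant)/A(wild type), with uncertainty from the triplicates. Disregard an apparently improved CC50 from a nearly flat curve, where the error can exceed the estimate.
5. Count a variant as sensitive only if plateau and potency are both preserved. A markedly lower plateau or higher CC50 supports biochemical resistance. A loss of around fivefold or more is a rough guide, but it rests on few variants and is not a validated cutoff. Describe smaller losses as partial responses.

He should then restore every position with a reduced plateau to the shortlist, along with any whose gels are too poor to classify. A reduced plateau shows that the substitution affects poisoning, though it does not prove direct contact with the drug. Where possible, he should check the calls in otherwise identical cells, bearing in mind that sensitive gyrase can mask resistance in topoisomerase IV.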